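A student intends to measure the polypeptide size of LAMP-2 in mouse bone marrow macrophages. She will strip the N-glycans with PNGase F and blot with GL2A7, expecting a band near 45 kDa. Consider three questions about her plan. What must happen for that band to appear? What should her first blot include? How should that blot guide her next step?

**What must happen?** A band arises when protein reaches the membrane and antibody binds it. In mouse fibroblasts, PNGase F abolishes the GL2A7 signal, leaving nothing to size. Findings vary among labs, so she should check her macrophages.

**What should she include?** She needs digested and enzyme-free aliquots, otherwise handled identically, probed with GL2A7 and a digestion-tolerant LAMP-1 antibody.

**What comes next?** A visible core lets her keep GL2A7. If LAMP-1 shifts and only digested LAMP-2 vanishes, she should try an antibody validated on deglycosylated LAMP-2.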